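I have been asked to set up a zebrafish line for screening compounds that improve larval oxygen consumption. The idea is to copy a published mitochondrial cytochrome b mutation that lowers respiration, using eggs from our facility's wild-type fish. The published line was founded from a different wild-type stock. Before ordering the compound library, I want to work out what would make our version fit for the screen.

The screen needs larvae that really respire poorly, and a correct edit alone doesn't guarantee that. I am borrowing a phenotype seen in somebody else's mtDNA. The fly mutation CoI T300I shows the risk: it kills at 29 °C in one mitochondrial background, yet a single, otherwise harmless residue in CoIII abolishes the effect. Our fish allele may or may not behave that way, and normal respiration in the unedited parents won't tell me.

My first job, then, is to sequence all the mitochondrial coding genes from our intended mothers and align them with the published mutant's. If there are differences, I'll try to get females descended from its maternal line, with the closest available sequence as second choice. Borrowing males would be useless for this, as the eggs supply the mtDNA.

If I can't obtain or verify a match, I'll measure a few edited clutches against unedited controls of the same nuclear background, ideally with the published fish in the same run. The library order waits until our larvae show the respiratory deficit.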